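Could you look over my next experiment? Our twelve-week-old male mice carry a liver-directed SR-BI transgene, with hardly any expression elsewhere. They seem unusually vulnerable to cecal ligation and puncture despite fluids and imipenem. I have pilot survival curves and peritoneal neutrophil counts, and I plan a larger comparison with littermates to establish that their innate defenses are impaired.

Test their adrenals before blaming immunity. Even with negligible expression there, hepatic SR-BI overexpression can nearly exhaust resting lipid stores and weaken the corticosterone response. Evidence is limited, so check your line with adrenal Oil Red O staining and compare septic corticosterone between genotypes.

Then randomize each genotype, littermates included, to methylprednisolone plus fludrocortisone or to vehicle. Assess rescue within each genotype, since steroids can erase a gap by harming controls. If treated transgenics outlive vehicle transgenics, and both lipid and corticosterone are low, adrenal insufficiency probably contributes.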